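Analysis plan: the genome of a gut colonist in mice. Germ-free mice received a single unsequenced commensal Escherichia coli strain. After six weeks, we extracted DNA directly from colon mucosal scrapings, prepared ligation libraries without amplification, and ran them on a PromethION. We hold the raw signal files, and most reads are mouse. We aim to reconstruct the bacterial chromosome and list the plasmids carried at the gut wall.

Reads will enter the assembly only with positive evidence of bacterial origin. Subtracting mouse alignments leaves behind mouse repeats and probably poor reads, which inflate depth, tangle contigs and can assemble into false plasmids. E. coli marks its DNA with Dam 6-methyladenine (6mA), which mice lack and which can be called without a bacterial reference.

1. We will basecall with a 6mA model matched to the flow cell, preserving the MM and ML tags that FASTQ conversion usually drops.
2. We will align to the most complete mouse genome available, including mitochondria, and reserve mouse reads as negative controls.
3. We will locate Dam sites in each read's own sequence, expecting about one per 256 bases.
4. Probabilities above 0.8 will count as methylated and those below 0.2 as unmethylated. Each read's score will be methylated sites divided by the sum of both counts.
5. We will plot mouse and unaligned scores together and cut in the valley below the methylated peak, where almost no mouse reads pass. Our unvalidated starting rule is at least three called sites, with at least half methylated.
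6. We will estimate depth as selected bases divided by 5 Mb, subsample only then if necessary, and assemble.
7. We will check for a simple graph and the dam gene. Each plasmid must carry Dam methylation and must not match mouse repeats.
8. Before reporting a plasmid absent, we will search rejected reads and run PCR, because short or site-poor plasmids can fail selection.

Any Dam-positive contaminant would also pass, so the animals must have remained monocolonized. Support for this approach comes from one strain, older pores and an incomplete host reference. We will therefore measure its benefit by also assembling all non-mouse reads and a random subset of them matched in size to our selection.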